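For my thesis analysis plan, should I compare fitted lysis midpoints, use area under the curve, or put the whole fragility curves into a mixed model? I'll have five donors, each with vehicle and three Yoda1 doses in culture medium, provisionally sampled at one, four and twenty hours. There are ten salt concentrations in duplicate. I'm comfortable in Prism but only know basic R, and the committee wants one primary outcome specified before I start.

Make the fitted midpoint, the salt concentration giving 50% lysis, your primary outcome. Area under the curve tells you much the same but suits irregular curves, while a whole-curve mixed model is only worthwhile if shape is your main question.

1. Average duplicates, normalize to each sample's water lysis control, and fit four-parameter logistic curves in Prism.
2. Specify one primary time, provisionally twenty hours. In RPMI/Albumax, 1 µM Yoda1 can take about six hours to dehydrate cells detectably, so consider moving your four-hour sample to six or eight. Pilot the timing with your medium and doses, checking that your salts bracket the top dose's midpoint.
3. Analyze those midpoints by repeated-measures ANOVA, matched by donor (n = 5), with Dunnett's comparisons against vehicle. Report shifts with 95% confidence intervals.
4. Keep curve slope and the dose by time analysis secondary. Prism's mixed-effects option handles missing samples, so you won't need R.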